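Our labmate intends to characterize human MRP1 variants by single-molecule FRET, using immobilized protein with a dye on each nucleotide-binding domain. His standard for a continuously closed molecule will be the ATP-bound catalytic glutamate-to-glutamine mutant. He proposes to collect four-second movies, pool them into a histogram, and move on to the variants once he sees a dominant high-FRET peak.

A pooled histogram shows the share of time spent closed, and that share can be large even when molecules keep opening. Bovine MRP1, tethered in detergent at room temperature, opens after about half a minute and shuts again within seconds, whether or not it carries this mutation. Nobody has established whether the human mutant is trapped, and four-second movies will not tell him.

He should put three samples side by side: the mutant, wild type with vanadate, and untrapped wild type. With ATP, magnesium and substrate present throughout, he should dim the laser and lengthen the frames until traces last several times the untrapped closed dwell. He then needs each sample's closed fraction and closed lifetime, the latter corrected with a separate bleaching measurement. Molecules that never close should be reported but omitted from the kinetics.

A mostly open candidate fails, and a mostly closed one with wild-type lifetimes merely marks the peak. We would approve as his standard only a sample that clearly outlasts untrapped wild type and remains shut for the observation he needs.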